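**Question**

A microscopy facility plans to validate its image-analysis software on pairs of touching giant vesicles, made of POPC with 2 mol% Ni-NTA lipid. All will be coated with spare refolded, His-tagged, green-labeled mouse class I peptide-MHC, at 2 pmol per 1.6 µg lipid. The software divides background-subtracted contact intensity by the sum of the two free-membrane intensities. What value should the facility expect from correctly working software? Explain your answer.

**Model answer**

The plan uses a biological molecule as a passive stain, on the grounds that its partner is absent. Yet each coated surface faces an identical one. In that arrangement, attractions too slight to notice in solution can trap diffusing molecules, probably because the surfaces concentrate and orient them so that they act together.

A passive coat would be twice as bright at the contact, giving a ratio of 1. If the MHC holds on to MHC across the gap, more will diffuse in and stay. The facility might then reject sound software, or adjust it to give 1 and so underestimate enrichment in later work.

The value to expect is above 1. Refolded, dye-labeled class I peptide-MHC can itself make these vesicles adhere and become concentrated between them. This is an empirical fact about the reagent, since several other tagged, labeled proteins show nothing similar. Whether native association, refolding, dye or aggregation is responsible remains unknown, and the size cannot be predicted.

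The software should be validated on a lipid dye, which should read near 1, and on CD58 alone at matched loading. The MHC's own ratio should be measured across at least three preparations and recorded as its baseline, before anyone uses it to demonstrate receptor binding.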